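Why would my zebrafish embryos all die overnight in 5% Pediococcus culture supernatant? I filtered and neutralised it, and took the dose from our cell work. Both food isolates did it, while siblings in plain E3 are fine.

My best bet is that 5% is simply too much broth, especially if it is MRS. Embryos in dilute, barely buffered E3 may not tolerate a cell culture dose, and two isolates behaving alike suggests something common to both preps.

The main possibilities, in order, are these:

- The broth itself is toxic. MRS contains acetate, ammonium citrate and Tween 80, and neutralising adds sodium. Lower the dose or try a simpler growth medium.
- The nutrients fed microbes on the chorions, which used up the oxygen. Cloudy or smelly water is the clue. Use surface-disinfected embryos and sterile E3, renewed daily.
- The final pH was wrong. Measure it after dilution and again next morning, and buffer with 10 mM HEPES at pH 7.2 if needed.

Run supernatant and identically processed uninoculated broth at 0.1, 0.3, 1, 2 and 5%, alongside plain E3. Use about 12 to 20 embryos per condition at 28.5°C, housed singly so that one death doesn't foul the rest, and check at 2, 6 and 24 hours. If your question allows, start at 24 to 48 hours after fertilisation, beyond the fragile early stages.

Equal deaths in broth and supernatant implicate the medium. If only supernatant kills, test matched sodium lactate before suspecting a specific toxin. Then work below the lowest dose causing oedema or developmental delay.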